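In mouse ear skin infected with at least one vaccinia strain, Ly6C+Ly6G+ cells share several macrophage-associated features with Ly6C+Ly6G- monocytes. On day 5, they express a Csf1r-GFP reporter and stain more strongly for F4/80 and CD68 than CD11b- cells do. Ly6G-enriched preparations also look mostly mononuclear. The Ly6G+ cells accumulate after the monocytes and become the largest reporter-positive population after day 7. Calling the infiltrate monocytes/macrophages from these markers, nuclear shape or late timing therefore pools two distinct populations and hides the switch between them.

**What should I do by default?**

Separate the populations before interpreting macrophage markers. One workable recipe is to gate CD11b+ singlets lacking CD19, CD90 and NK1.1, then split them by Ly6C and Ly6G (clone 1A8). The split matters because the subsets differ in iNOS, type I interferon and reactive oxygen production. Sample into the second week to catch the switch. From day 7, reporter-negative CD11b+ cells also accumulate, so a Csf1r-GFP gate misses part of the infiltrate.

**Where do the Ly6G+ cells come from?**

They probably do not derive from monocytes, since on day 5 they lack the CX3CR1 reporter signal that Ly6C+Ly6G- cells carry. That reporter offers a supporting comparison in separate mice, but it records recent expression, so they could be monocytic cells that have lost CX3CR1. Whether they are neutrophils or a separate cell type is unproven. If your conclusion depends on ancestry, use fate mapping or cell transfer.

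**Does this apply to my model?**

Ly6C+Ly6G+ cells also fall within the Csf1r-GFP+CD11b+ gate on day 5 of herpes simplex virus or adenovirus ear infection. The full set of features is established only on day 5 of vaccinia infection, and even there the resemblance to monocytes does not extend to iNOS or CpG-induced TNF-α. In other tissues or kinds of inflammation the overlap is unproven but possible, so include Ly6G there too.

**How do I check my own samples?**

Add Ly6G, Ly6C and a viability dye to your panel at the time point of interest, setting F4/80 and CD68 gates with fluorescence-minus-one and isotype controls. Measure the Ly6G+ share of the live cells you would have called macrophages. If Ly6G+ cells are rare in that gate, this overlap is not distorting your count at that time point. If they are common, count them separately and name them by their markers.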